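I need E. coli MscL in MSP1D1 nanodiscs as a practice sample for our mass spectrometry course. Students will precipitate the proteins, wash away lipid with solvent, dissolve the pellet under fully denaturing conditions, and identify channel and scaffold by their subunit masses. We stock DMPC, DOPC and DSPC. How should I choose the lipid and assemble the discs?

Lipid suppressing the protein signal is the usual concern, but your solvent wash deals with it. A subtler issue is that lipids confined by a scaffold can favour shapes that their bulk thickness would not predict. Long DSPC expands MscL in discs, perhaps through tension, whereas thinner lipids leave it closed.

That can mislead only if the measurement retains some trace of conformation. Your students will unfold everything, and a subunit weighs the same whichever state it came from.

Choose for convenience, then. DMPC assembles readily near its 24 °C transition. Solubilise it in cholate, mix with channel and scaffold, remove detergent with adsorbent beads, and purify the discs as usual.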